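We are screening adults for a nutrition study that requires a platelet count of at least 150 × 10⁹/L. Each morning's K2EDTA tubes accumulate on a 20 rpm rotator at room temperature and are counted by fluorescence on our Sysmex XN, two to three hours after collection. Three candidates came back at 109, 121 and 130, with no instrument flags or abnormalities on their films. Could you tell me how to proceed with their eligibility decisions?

Apply your cutoff to the numbers you have. All three candidates fall below it.

The deciding detail is your anticoagulant. Platelet counts in EDTA move by only a percent or two over a few hours of slow rotation, so your batching cannot explain these shortfalls. With citrate, my answer would change. Constant turning promotes clumping there, taking the three-hour deficit to around 30%, about twice that of an undisturbed tube and well past the conventional 10–20%. Values like yours could then easily come from people with normal counts. Magnesium sulfate suffers a comparable drop on a rotator, despite keeping well at rest.

For your samples, the plan is routine. Confirm that the day's quality control passed, and file the film findings, which argue against EDTA-dependent clumping. Log 109, 121 and 130 without any multiplier. Mark the candidates as not meeting the platelet criterion, rescreen them if your protocol normally allows it, and have the study physician review the results. You can keep your present morning workflow.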